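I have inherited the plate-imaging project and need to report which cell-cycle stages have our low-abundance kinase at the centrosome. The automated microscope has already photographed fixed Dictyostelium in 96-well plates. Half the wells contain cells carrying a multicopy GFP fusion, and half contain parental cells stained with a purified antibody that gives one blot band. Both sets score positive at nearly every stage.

Counting more wells cannot remove a systematic error. Extra copies could keep the fusion at the centrosome artificially, and the antibody could be seeing a permanent neighbor hidden in the same band. I would get agreement even if both were wrong.

I need movies of cells with mNeonGreen knocked into the native gene, under its own promoter. Once I have confirmed that they are healthy, I will time arrival and departure against red tubulin. If detection is difficult, I will double the fluorophore and keep expression native. Until then, my report leaves timing open.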